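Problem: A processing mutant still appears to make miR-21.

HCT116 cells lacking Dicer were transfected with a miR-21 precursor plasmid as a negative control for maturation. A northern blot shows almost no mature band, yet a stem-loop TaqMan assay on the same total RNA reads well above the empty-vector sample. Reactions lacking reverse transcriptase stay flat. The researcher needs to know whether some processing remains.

Treat the RNA with DNase I and repeat the assay beside a mock-treated aliquot. Leftover plasmid encoding the precursor can imitate mature miR-21, even in a TaqMan reaction. Most of this signal needs reverse transcriptase, so the flat controls do not exclude it.

Normalize each Ct by subtracting the reference Ct, then calculate 2^(ΔCt treated − ΔCt mock). A result well above one shows inflation by DNA. Confirm that the same digestion eliminates signal from pure plasmid, and consider residual processing only if treated RNA still exceeds the treated empty-vector control.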